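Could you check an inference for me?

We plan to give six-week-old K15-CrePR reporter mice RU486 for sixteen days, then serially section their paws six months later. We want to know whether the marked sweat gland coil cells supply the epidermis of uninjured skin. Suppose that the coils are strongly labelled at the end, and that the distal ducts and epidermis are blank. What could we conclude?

Failed induction is the usual objection to a blank result, but your labelled coils would dispose of it.

Your design does rely on a single marker, and anything else it catches lends its properties to the intended cells. Astrocytes sorted with ACSA-2, for example, bring neuronal and vascular RNA along if dim events are kept, possibly because astrocyte membrane sticks to other material.

Likewise, K15 seems less selective in mature glands, where induction can mark myoepithelial as well as luminal cells. Reports conflict, so someone tracing luminal cells alone should induce on postnatal days 5–9, verify by co-staining, and then wait.

That mixture matters only when a behaviour must be assigned to one layer. If no marked cell leaves epidermal descendants, the answer is the same for every type marked. Go ahead, and conclude that the labelled coil cells made no detectable contribution to uninjured epidermis over six months.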